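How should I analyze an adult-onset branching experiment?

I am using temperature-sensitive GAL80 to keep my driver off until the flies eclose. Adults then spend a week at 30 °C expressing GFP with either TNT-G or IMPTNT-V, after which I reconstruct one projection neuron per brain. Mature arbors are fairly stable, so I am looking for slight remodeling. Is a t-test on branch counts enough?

Testing TNT-G against IMPTNT-V is the customary analysis, but it measures the full effect only if IMPTNT-V leaves the arbor alone. That construct can alter branching slightly and may have residual activity. Delaying expression does not remove the concern, because warming switches on both constructs. A null result could mean that both groups remodeled.

1. Add a genotype with the driver, GAL80 and GFP but no toxin construct. Match the background and give it the same week at 30 °C. This matters more than the choice of test, so sacrifice an imaging region before either control.

2. Score dendritic and presynaptic branch points separately, since gains in one can cancel losses in the other. If left and right partners overlap, label just one.

3. For each region, obtain the means for GFP alone (R), IMPTNT-V (I) and TNT-G (T). Put confidence intervals on T − R, the overall change, I − R, the control's effect, and T − I, the extra effect of active toxin. Since T − I = (T − R) − (I − R), any movement of the control toward the toxin phenotype comes straight out of your planned comparison.

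4. Read I − R first. A nonsignificant difference is not enough to establish neutrality, because the interval must exclude shifts you would care about. If I falls between R and T, then T − I may be an underestimate. If I and T move together, you cannot yet distinguish residual activity from a nonspecific effect. Also make sure that GFP brightness does not explain the pattern.

5. Repeat with the potassium channel Kir2.1 before attributing remodeling to lost activity. The toxin disrupts vesicle trafficking and could affect growth directly, as could dominant-negative Shibire.

Published support for the control's effect is thin, covering one cell type with no established cause, so there is no correction factor to borrow. Two groups can reveal a dramatic change, but slight remodeling calls for all three.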